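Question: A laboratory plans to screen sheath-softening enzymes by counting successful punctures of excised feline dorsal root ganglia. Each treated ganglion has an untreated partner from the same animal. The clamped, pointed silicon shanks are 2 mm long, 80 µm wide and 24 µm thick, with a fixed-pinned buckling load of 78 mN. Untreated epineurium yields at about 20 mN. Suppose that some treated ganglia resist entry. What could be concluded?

Model answer: Variation between animals is the obvious concern, but pairing controls for it.

The assay treats a slender strut as a constant force threshold, although the specimen itself supplies one of its supports. A strut's strength depends on its end restraints, so a changeable contact makes a changeable threshold.

Here the threshold can lie anywhere from 78 mN down to about 10 mN, probably because the point slips or the rounded ganglion shifts. Even a sheath softened to 14 mN could resist entry, and a useful enzyme might be discarded. Failure therefore establishes little about softening.

Sharp tips cannot be assumed to stay pinned on ganglia. The laboratory should require π²EI/(KL)² to exceed the penetration force with K = 2, which demands about eight times the stiffness needed with K = 0.7. For 20 mN, that means 31 µm of thickness instead of 15 µm. It should then remeasure the force at that thickness, recalculate, add a separate margin, and compare enzymes by peak puncture force.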